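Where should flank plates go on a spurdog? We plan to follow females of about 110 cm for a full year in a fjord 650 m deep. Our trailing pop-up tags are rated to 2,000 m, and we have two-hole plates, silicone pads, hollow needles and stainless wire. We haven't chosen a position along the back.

Best answer: People tend to ask about pressure first, but your fjord is far shallower than the tags' limit.

Think instead about what will bear a year of uninterrupted tugging. Wire concentrates force along a narrow line, and soft tissue can gradually yield to it.

On spurdog, the tempting spot is the muscle near the rear of the first dorsal fin, well away from the spine. Wires can migrate out of it, probably under drag, shedding tags at six or seven months and leaving you half an annual track.

Put the plates far enough forward for the front wire to pass through the cartilage where the first dorsal spine starts. Find it in a carcass of matching size first, since there is no established depth. With the front holes over the spine's base, drive the needle straight across, missing both the hard spine and the backbone. It should feel firmer than muscle. Run the second needle parallel through the muscle one hole spacing back, then pull the wires through and fasten the plates.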